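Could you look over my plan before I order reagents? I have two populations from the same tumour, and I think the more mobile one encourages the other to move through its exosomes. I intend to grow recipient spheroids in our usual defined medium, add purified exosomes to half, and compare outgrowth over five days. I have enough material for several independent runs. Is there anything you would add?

I would add two groups with suppressed exosome secretion, starting with your very first plate. Between their own vesicles and the growth factors in your medium, the recipients may have no room to respond, so your plan risks a false negative.

Begin by finding a GW4869 dose that spares viability for all five days while measurably cutting vesicle output per cell. Try 10–20 µM, and proceed only if both conditions hold.

Your existing groups become vehicle with plain liposomes (A) and vehicle with exosomes (B). Duplicate them under continuous GW4869 to make C and D, respectively, keeping DMSO constant. Harvest from untreated donors and apply 10 µg/mL exosomal protein when you plate, then every 48 hours. Measure area daily against time zero.

Your key number is the rescue, D − C. Across runs, test whether it exceeds B − A. Rescue alone lets you claim that the exosomes support migration in depleted recipients. To claim donor specificity, compare equal amounts of recipient exosomes under inhibition.

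This approach has been little tested, and the drug affects ceramide more broadly, so plan on confirming with RAB27A knockdown.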